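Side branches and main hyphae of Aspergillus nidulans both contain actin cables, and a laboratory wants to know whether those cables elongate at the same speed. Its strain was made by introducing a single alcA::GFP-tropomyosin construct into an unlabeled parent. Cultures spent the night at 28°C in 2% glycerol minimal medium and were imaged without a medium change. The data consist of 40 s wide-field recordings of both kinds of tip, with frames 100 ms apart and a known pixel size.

A cable growing steadily at speed v has length L(t) = L₀ + vt. The camera samples that length every 0.1 s, with a small error in locating the end, so the slope of a line fitted through one growth phase estimates v.

Reading that slope as the natural speed requires a marker that does not appreciably alter the cable. Had alcA been driving Lifeact, glycerol would have allowed enough expression to stabilize actin and make the slope about six times too shallow. The cultures would then need regrowing in 2% threonine with 0.01% glucose to reduce the probe. This strain, however, received only GFP-tropomyosin, which glycerol keeps close to its native abundance. The recordings are suitable as they stand, and the threonine and glucose mixture would only make the cables too faint to follow.

The ordinary analysis therefore applies. Convert pixels to micrometers, discard cables that leave the focal plane, and fit each elongation phase without including pauses or shrinkage. Average the slopes within each tip, then compare branches with main hyphae. Values around 0.4–0.6 µm/s are reasonable for main tips.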